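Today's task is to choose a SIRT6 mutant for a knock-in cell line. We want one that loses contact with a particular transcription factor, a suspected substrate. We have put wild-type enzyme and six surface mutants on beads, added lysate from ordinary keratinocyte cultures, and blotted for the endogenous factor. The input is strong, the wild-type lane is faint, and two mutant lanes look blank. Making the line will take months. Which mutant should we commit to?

We cannot choose yet. When wild-type capture sits near the detection limit, a small loading difference can turn a lane blank. We need a solid reference signal before we can recognize its loss.

Think about what that factor experienced before harvest. It shared a nucleus with active sirtuins, so we may be offering our beads mostly deacylated product, which enzymes often hold less tightly than substrate. The input antibody counts both forms. Adding inhibitor as we break the cells would be too late to recover what is gone.

So the decisive step happens in the incubator. Give the keratinocytes 10 mM nicotinamide for 24 hours, with sister dishes on vehicle. Tune dose and time against viability and the factor's level and acylation.

Next, lyse for thirty minutes on ice in 10 mM Tris-HCl at pH 7.4, 150 mM NaCl, 1% NP-40, 10 mM NaF, 10 mM sodium pyrophosphate, 1 mM PMSF and protease inhibitors. Spin at 14,000 × g for ten minutes. You need a nuclear extraction only if the factor remains in the pellet.

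Offer about 500 µg of each lysate to 30 µg of each bait, and to tag-only beads, overnight at 4°C with no added NAD⁺. Wash five times in lysis buffer and blot. Subtract the tag-only signal and divide by the matching input.

Meanwhile, lyse parallel samples with 10 mM nicotinamide and 1 µM trichostatin A, immunoprecipitate the factor, and probe several acyl marks. Acetylation alone could miss the change.

Support for this strategy is narrow and qualitative, so see whether wild-type capture really improves. If it does, express each mutant relative to wild type in the treated lysate, and shortlist those that still bind poorly while remaining folded. Before you call the factor a substrate, show that SIRT6 deacylates it directly, because nicotinamide inhibits other sirtuins too.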